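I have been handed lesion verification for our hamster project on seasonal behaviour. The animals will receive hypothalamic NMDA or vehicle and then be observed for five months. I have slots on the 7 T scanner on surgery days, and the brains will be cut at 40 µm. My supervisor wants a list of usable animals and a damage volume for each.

If I simply reported the bright patch on each scan, I could overstate damage about fivefold. If I quickly traced cresyl violet at low power, I could miss half, and more after five months. The scan shows oedema, while the stain includes glia that disguise where neurons end.

So I need separate measurements for the two requests. For the list, I will take T2 images an hour after infusion. In rats at this field strength, the patch is already distinct and at its biggest, with hardly anything after vehicle or a failed infusion. I cannot just divide by five to get volume, because individuals differ too much.

For volume, I will use NeuN, trace the neuron-free zone on every fourth section from a random start, and multiply total area by 0.16 mm.

This rests on limited rat work, and labs disagree. My species and target differ too, so I will pilot one-hour and three-hour scans, include vehicle animals, and compare both stains before fixing an exclusion cutoff.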